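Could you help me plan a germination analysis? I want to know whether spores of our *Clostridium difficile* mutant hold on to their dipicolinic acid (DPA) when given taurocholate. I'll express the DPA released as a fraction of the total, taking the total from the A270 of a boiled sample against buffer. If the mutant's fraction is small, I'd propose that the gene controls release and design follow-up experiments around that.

A boiled A270 adds together released DPA and anything else that absorbs there. In *C. difficile* mutants with almost no DPA, that background can be large even before heating, so your spores could seem to retain DPA they never had.

Establish the total first. For each preparation, including wild type, boil one aliquot for an hour, keep an equal one at 37°C and subtract its supernatant A270 from the boiled value. Confirm with terbium fluorescence on both supernatants (excitation 270 nm, emission 545 nm). If DPA is plentiful, study release using terbium. If it is nearly absent, investigate DPA accumulation instead.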